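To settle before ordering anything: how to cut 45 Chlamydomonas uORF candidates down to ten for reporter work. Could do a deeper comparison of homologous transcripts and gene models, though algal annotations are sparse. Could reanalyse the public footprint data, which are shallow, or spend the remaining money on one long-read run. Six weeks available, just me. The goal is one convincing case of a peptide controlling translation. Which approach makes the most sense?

I'd do the comparative analysis and keep the money for reporters. It is the option that best points to the peptide itself mattering. Shallow footprints mostly show translation, and long reads show transcript structure.

Spend two weeks on it, bypassing the annotations by searching genomes and transcript assemblies directly with tblastn, anchored on the main protein. Start with Chlamydomonas incerta, C. schloesseri, Edaphochlamys, Gonium and Volvox. Favour conserved residues despite synonymous changes, especially near the C-terminus, and drop candidates that are usually part of the main CDS. Real regulators can have a minority of fused transcripts, at least in flowering plants, so keep such cases if your leader check supports a separate ORF.

Give week three to checking leaders against public RNA-seq and pooling the footprints. A peak near the uORF stop is a bonus, but absence means little. Pick ten with well-expressed, simple leaders, ideally with a single uORF, leaving three weeks for cloning and a pilot. Long reads become worthwhile only if most favourites have ambiguous leaders. If homologues are too scarce, rank on footprints and start context instead.

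Screen wild type against a start codon mutant first, using pools of many transformants because position effects are large. For the best two or three, add a compensated frameshift and a synonymous recoding, and measure reporter mRNA. Your convincing case is one where changing the peptide removes regulation, recoding preserves it and RNA levels can't explain the difference.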